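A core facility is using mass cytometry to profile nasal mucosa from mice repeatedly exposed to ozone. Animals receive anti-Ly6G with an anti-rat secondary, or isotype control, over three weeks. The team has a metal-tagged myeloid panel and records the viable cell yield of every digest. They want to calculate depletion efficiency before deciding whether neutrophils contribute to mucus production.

Nasal neutrophils comprise two populations, Siglec-F+ and Siglec-F−, which need not respond equally to prolonged antibody treatment. Call their control counts P and N, and their fractional losses p and n. Treatment leaves P(1 − p) + N(1 − n) cells, so:

Pooled loss = (Pp + Nn) / (P + N).

One equation cannot determine two losses, whatever the instrument. If P equals N, a halved total could mean that both populations halved or that one vanished. Since Siglec-F+ cells can stay suppressed more consistently, p and n must each be measured repeatedly.

1. Sample treated and equally exposed isotype mice at days 7, 14 and 21, adding a naive baseline. Use nasal tissue, because blood cannot show loss of extravascular cells. Analyse exposed lungs separately.
2. Give intravenous anti-CD45 just before euthanasia, with a label the instrument can detect.
3. Stain surface markers, then fix and permeabilise for Ly6G, whose surface epitope is masked by treatment.
4. Select live singlet leukocytes that are CD11b+, intracellular-Ly6G+ and free of intravenous label. Do not exclude cells for bearing CD11c or Siglec-F. Divide by Siglec-F using a metal-minus-one control. Eosinophils carry Siglec-F but lack Ly6G.
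5. Verify in controls that Siglec-F+ neutrophils are higher for CXCR2, CD11c and CD49d, and lower for CD62L.
6. Multiply each subset's fraction of live cells by viable yield. Tabulate fractions, counts and totals by tissue and day.
7. Estimate each subset's percentage loss as 100 × (1 − treated mean count / time-matched control mean count). Attach confidence intervals and judge success separately.

Unaltered mucus cannot exonerate a surviving subset. Altered mucus implicates the lost subset without proving that it acted alone. Support for unequal losses is limited and inconsistent, so test whether p and n differ under ozone. If P proves tiny, the total suffices.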